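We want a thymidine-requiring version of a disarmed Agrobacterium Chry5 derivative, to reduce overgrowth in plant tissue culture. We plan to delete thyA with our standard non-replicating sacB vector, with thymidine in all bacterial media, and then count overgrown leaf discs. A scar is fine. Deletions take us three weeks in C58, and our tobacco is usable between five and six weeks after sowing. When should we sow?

Losing the auxotroph to starvation would be most people's worry, but your supplemented media cover that. The weak point is that perishable material is being timed against a step whose duration you know only in another background. If that step needs a rare event within a brief window, it may never finish in the new one, and a spare fortnight is no protection.

Your window is the short time before the donor is lost, and the event is its first crossover. Chry5 can give none with suicide vectors, even though they work in other Agrobacterium strains. Why is not known. Your plants could grow too old while you screen more colonies or strengthen the sucrose selection, neither of which supplies a missing crossover.

Build a replicating pVS1 donor without T-DNA borders. Between 1 kb thyA flanks, place spectinomycin resistance and sfGFP, with direct FRT repeats around the pair. Keep sacB and eforRed outside the flanks. Provided that your derivative is sensitive, select on 100 µg/mL spectinomycin for three days at 28°C. Grow eight colonies separately overnight in broth without antibiotics, since direct streaking can give poor plasmid loss, and plate on M9 with thymidine, spectinomycin and 10% sucrose. Restreak green colonies, discarding any that turn red. There is no reliable yield to schedule around, so wait until primers outside both arms confirm replacement. Then sow weekly batches while you excise the cassette, cure the Flp plasmid and sequence the strain.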